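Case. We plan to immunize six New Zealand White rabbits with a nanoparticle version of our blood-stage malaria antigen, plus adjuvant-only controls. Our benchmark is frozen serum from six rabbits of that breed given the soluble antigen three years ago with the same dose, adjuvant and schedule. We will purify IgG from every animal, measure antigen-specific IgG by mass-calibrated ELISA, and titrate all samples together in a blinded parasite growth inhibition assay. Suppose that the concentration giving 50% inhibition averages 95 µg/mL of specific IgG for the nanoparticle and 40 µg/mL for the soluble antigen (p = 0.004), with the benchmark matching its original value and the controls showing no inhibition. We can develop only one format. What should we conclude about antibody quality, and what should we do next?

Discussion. On its face, the nanoparticle antibody is about 2.4 times less potent per microgram, and it is tempting to blame the format for hiding or distorting inhibitory epitopes. Could I get these numbers if format made no difference?

Assay drift is a poor explanation, because everything is titrated together and blinded. Storage damage would tend to weaken the benchmark, which has held its value. Nonspecific inhibition is unlikely given the clean adjuvant controls. Antibodies to the scaffold could inflate the specific IgG figure if the ELISA used particles, but an antigen-specific assay should exclude them, and I have no reason to think ours would not.

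What I cannot dismiss is that every soluble-antigen rabbit belongs to one immunization campaign and every nanoparticle rabbit to another, three years later. Breed, dose and schedule match, but these are outbred animals, and their colony, health, adjuvant lot and antigen preparation may all differ. A less well folded antigen batch, for example, could raise antibodies that bind in ELISA and inhibit poorly. The reproduced benchmark feels reassuring, yet it only shows that the same old antibodies still behave the same way. It cannot tell me what soluble antigen would elicit today. Nor can the p value, which compares the gap with variation among rabbits within campaigns and contains no estimate of variation between them.

I do not know that a campaign effect could reach 2.4-fold, and the format may well be responsible. But this design cannot separate the two, and we would be abandoning a product on the answer. Even a real deficit might not decide the matter, since a nanoparticle that raised more than 2.4 times as much specific IgG would give the more inhibitory serum.

So I would conclude with confidence only that these nanoparticle sera are less potent per microgram than the archived sera. Before choosing, we should randomize one cohort of rabbits between both formats and immunize them concurrently with the same adjuvant lot, ideally by adding the soluble arm now. We should then develop whichever gives more inhibition at matched serum-equivalent dilutions.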